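Does an unexpected reading mean that something is broken? Neuroscientists who adopt a faster calcium indicator can see much smaller flashes from healthy neurons, partly because brief peaks fall between frames. Judged by the old indicator's norms, the animals seem impaired. Any definition of normal carries the peculiarities of the system on which it was set.

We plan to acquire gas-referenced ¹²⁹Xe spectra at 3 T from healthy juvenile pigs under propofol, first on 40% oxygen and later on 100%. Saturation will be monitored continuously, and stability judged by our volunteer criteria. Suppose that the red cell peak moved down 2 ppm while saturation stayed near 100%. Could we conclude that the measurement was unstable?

These criteria also come from a different system, so they may flag its differences from ours as failures. Volunteers are the old indicator and pigs the new one. Expecting the human plateau at full saturation, we would discard real physiology as drift.

In pigs, rising oxygenation lowers the red cell shift, whereas in humans it raises it. The decline appears to continue after saturation, by about 2 ppm over this step. The evidence is thin, so verify it before deciding:

1. Inspect the membrane peak. A real response should leave it near 197 ppm and narrow the separation from about 12 to 10 ppm. Equal movement of both peaks suggests a reference effect.
2. Return to 40% oxygen for about 20 minutes, keeping inflation constant and withholding gadolinium. The shift should recover.
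3. Measure arterial oxygen pressure just before every scan, including intermediate levels.
4. Calibrate against that pressure in our own pigs, expecting roughly 1 ppm less per additional 100 mmHg between 180 and 390 mmHg.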